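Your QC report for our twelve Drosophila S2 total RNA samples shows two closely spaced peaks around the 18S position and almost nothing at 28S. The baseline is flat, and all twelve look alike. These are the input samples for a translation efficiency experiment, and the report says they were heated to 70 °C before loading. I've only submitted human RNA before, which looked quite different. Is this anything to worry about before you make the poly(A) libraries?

No, this is what intact Drosophila RNA looks like, and we can go ahead with the poly(A) libraries.

In flies and many other insects, the 28S rRNA is naturally cut into two similarly sized pieces at a site called the hidden break. Base pairing holds them together until the sample is heated, when they separate and run close to the 18S. That gives the two closely spaced peaks and the nearly empty 28S position. Human 28S lacks this break, which is why your earlier samples looked different.

Degradation would instead give a raised baseline, broadened peaks and a smear of shorter fragments, often varying between samples. Your twelve matching traces with flat baselines show none of that, so there is no need to extract again.

A few points will help from here:

1. Ignore the 28S/18S ratio and any low or missing RIN, since the usual thresholds assume an unbroken 28S. If you'd like confirmation for your records, we can run an unheated aliquot, in which the 28S peak should largely return.
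2. Check that poly(A) selection suits your comparison. If these inputs will be paired with polysome fractions, prepare both the same way. For ribosome footprints, poly(A) inputs are common, but rRNA depletion is better if your treatment might alter tail length, since changes in capture can look like changes in translation efficiency. It also retains the nonpolyadenylated histone mRNAs. Tell us before we start if either matters, as depletion needs fly-specific probes.
3. Keep a spare aliquot of each sample at -80 °C, and have all twelve libraries made together, since a batch effect in the inputs carries into every efficiency estimate.

When you write this up, describe integrity as assessed by inspection of the electropherograms and mention the insect 28S hidden break, which should head off the same question from a reviewer.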